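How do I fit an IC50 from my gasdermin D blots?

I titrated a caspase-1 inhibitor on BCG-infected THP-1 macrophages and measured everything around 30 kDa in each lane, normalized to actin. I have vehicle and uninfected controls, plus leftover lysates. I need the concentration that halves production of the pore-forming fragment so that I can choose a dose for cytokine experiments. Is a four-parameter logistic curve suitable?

Best answer: "Everything around 30 kDa" can include two distinct gasdermin D fragments when THP-1 cells carry mycobacteria. Only one matches the pore former, and the protease behind the other is unknown. If your inhibitor affects them differently, their sum could produce a false plateau or a misleading dose. Neither apparent mass nor a confirming antibody tells you which is which.

The logistic model is reasonable once you have the right input:

1. Prepare a marker lysate from differentiated THP-1 cells, using 100 ng/mL LPS for four hours and then 20 µM nigericin for half an hour.

2. Repeat the blot with that marker alongside, running a 12% Bis-Tris gel until bands 1–2 kDa apart separate. Avoid saturation.

3. Measure only the band at the marker's position. The upper is the likely match, but the evidence is narrow, so let your marker decide.

4. Fit 100 × (treated band/actin)/(vehicle band/actin) against log concentration.

Plot the remaining band separately without assigning it a function. Your IC50 will describe cleavage and may not predict protection from death.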